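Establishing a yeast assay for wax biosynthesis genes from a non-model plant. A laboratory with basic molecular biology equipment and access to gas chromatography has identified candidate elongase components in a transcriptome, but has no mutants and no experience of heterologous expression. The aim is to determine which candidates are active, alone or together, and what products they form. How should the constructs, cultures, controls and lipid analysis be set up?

I would express the candidates from high-copy plasmids in Saccharomyces cerevisiae and analyze fatty acid methyl esters (FAMEs). Screen the ketoacyl-CoA synthases (KCSs) alone first, since they largely determine chain length and yeast supplies the other three elongase activities.

1. Confirm that each coding sequence is full length, then amplify or synthesize it. Clone into galactose-inducible pESC vectors, which take two genes each and offer different markers, and sequence the inserts. For KCS and CER2-like pairs, use constitutive GPD promoter vectors such as p423GPD and p426GPD.
2. Transform a diploid with its native elongase intact, such as INVSc1 or diploid W303, by the lithium acetate/PEG method and select on glucose dropout plates for three days at 30 °C.
3. Include matching empty vectors, Arabidopsis FAE1 as an easy positive control, and CER6 with CER2 for longer products. Test at least three colonies each, plus a reagent blank.
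4. Grow pESC strains overnight in selective medium with 2% raffinose, dilute to an OD600 of 0.4 in 20 mL with 2% galactose, and shake for 48 hours at 25 °C. Grow GPD strains in selective glucose medium for 72 hours at 30 °C.
5. Wash and dry the pellets, add 10 µg of C19:0 internal standard, and heat in 2 mL of 2.5% sulfuric acid in methanol at 80 °C for two hours. Cool, add 2 mL of 0.9% NaCl, extract twice with hexane and concentrate to 100 µL. Use glass with PTFE-lined caps to avoid plasticizer peaks.
6. Inject splitless on a 5% phenyl column, ramping to 320 °C. Check detection with standards to at least C30, quantify by FID and confirm new peaks by GC-MS. Yeast already makes C26, so compare amounts as well as looking for new peaks.
7. Retest each KCS with your CER2-like candidates, alongside single-gene controls, then with the plant KCR, HCD and ECR. Start the pairs under GPD, because galactose induction works for some but can miss the longest products of others. Treat the maximum chain length as provisional until checked under both regimes and in a second diploid.

For silent KCSs, check a tagged version by western blot and coexpress a KCS that supplies longer precursors. An elo3 deletion host helps when native C26 masks products, although CER2-like pairs that work in a wild-type diploid may show no extension there. Reductases and dehydratases are best tested by complementing the corresponding yeast mutants, using conditional strains for the essential TSC13 and PHS1. If yeast fails, use transient expression in Nicotiana benthamiana.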